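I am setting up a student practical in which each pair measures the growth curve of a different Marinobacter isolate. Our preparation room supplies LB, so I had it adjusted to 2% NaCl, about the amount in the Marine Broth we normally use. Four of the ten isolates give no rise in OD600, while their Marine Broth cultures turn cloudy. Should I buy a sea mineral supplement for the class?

Find out first whether plain NaCl will do. In Halomonas, the salt a strain needs depends on the base medium and is often higher in LB. Your adjustment also leaves total salinity below that of Marine Broth, which contains other salts, although that is only a possible explanation. Clear wells therefore do not yet point to a mineral deficiency.

Ask for LB containing 80 g total NaCl per litre, and run it beside your 20 g version. The 8% starting point comes from Halomonas and may not suit Marinobacter, so treat this as a check, adding a 5% tube if you have room.

Inoculate each isolate into these and a Marine Broth control at its usual temperature. Give frozen inocula two weeks, and passage any positive culture in the same medium. Then follow replicates from OD600 0.05 to their plateau against matching blanks, and pick the class medium on both growth rate and final density.

Keep persistent failures in Marine Broth. Buy the supplement in quantity only if a small addition demonstrably restores their growth.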